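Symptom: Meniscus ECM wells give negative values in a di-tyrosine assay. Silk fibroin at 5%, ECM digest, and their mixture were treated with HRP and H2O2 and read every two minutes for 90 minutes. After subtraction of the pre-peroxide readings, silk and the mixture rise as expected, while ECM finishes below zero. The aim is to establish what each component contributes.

Likely cause: The reaction reduces ECM's native fluorescence over roughly the first ten minutes. Extra peroxide worsens the loss, which neither your baseline nor a no-peroxide well captures.

Remedy: Use concentration-matched ECM wells that received both reagents. Find their averaged low point, tmin, from your own readings, because batches may differ. Recalculate later values as F(t) − F(tmin), and list the initial fall separately. Add this curve to the silk gain and overlay the mixture's measured gain. Do not force agreement, since silk may soften the dip or crosslink with ECM.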